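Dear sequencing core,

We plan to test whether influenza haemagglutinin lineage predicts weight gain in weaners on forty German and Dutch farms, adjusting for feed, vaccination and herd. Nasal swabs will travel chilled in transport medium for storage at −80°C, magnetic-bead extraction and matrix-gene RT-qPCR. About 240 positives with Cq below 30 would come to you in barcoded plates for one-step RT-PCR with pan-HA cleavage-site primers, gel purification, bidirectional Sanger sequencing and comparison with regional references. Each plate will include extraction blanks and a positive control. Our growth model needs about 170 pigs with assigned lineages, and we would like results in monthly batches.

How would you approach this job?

Obtaining 170 assignments from 240 positives requires about 71% success, so the job turns on how many samples yield a readable, informative product. Chilled transport, frozen storage and bead extraction should preserve adequate RNA, and a Cq below 30 is a reasonable threshold for a short amplicon. Blanks and barcodes address contamination and mix-ups. Coinfections will spoil some Sanger traces, but probably too few to exhaust the margin alone.

Primer fit is more troubling. The matrix assay detects a conserved gene and says little about whether HA primers will bind. Pan-HA cleavage-site primers are generally designed around avian viruses, for which that site indicates pathogenicity. German and Dutch pigs instead carry avian-like, human-like and pandemic H1 lineages, plus some H3, which have diverged substantially in mammals. Coverage of every subtype does not guarantee coverage of these lineages. Mismatches tolerated with a concentrated positive control may cause failure in swabs, and gel purification cannot rescue an absent product.

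Such losses would also be selective. A poorly matched lineage would be typed mainly in heavy shedders, or missed across whole farms, distorting its association with weight gain even if 170 assignments were reached. Monthly batches could reveal that pattern only after much RNA had been used. Short read length is a lesser worry, since a clean fragment should usually separate the major lineages against regional references, although not their finer clades.

Lineage-dependent dropout is therefore a substantial risk, though its size is uncertain without the primer sequences. The core should replace the generic primers with sets matched to current European swine H1 and H3 lineages, retaining the Sanger workflow. Before monthly production, it should pilot roughly 30 positives spanning farms and Cq values, alongside diluted references for each lineage, and proceed if every lineage amplifies and assignment comfortably exceeds 71%.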